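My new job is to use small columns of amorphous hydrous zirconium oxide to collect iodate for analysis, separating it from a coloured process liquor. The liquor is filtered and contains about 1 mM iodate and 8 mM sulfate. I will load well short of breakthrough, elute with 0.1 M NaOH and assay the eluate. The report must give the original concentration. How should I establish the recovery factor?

A recovery factor carries a loss measured in one solution over to another. That works only if both leave the analyte bound in the same way. A concentrated standard with no rivals for the surface may form attachments that hardly arise in a mixed sample, so the loss can belong to the standard alone.

Here, saturation with pure 10 mM iodate would give a factor of about 0.80–0.88. Yet iodate taken up from 1 mM solution alongside sulfate usually elutes essentially in full. If mine does, dividing by that factor would inflate every result by roughly 14–25%. Adding back a constant quantity per gram could be far worse, since it might exceed everything I had loaded.

The alkali-resistant iodate depends on loading conditions, so neither correction is transferable. Sulfate probably keeps iodate off the sites that retain it, although the lower concentration may contribute. I will prepare known standards near 1 mM with 8 mM sulfate at the liquor's pH, and pass the same volume as for samples. I will check the effluent for escaped iodate, rinse briefly and elute until release is negligible. Since I am stopping short of saturation, full recovery needs confirming, so I will also run spiked liquor and measure iodine on the solid if there is a shortfall.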